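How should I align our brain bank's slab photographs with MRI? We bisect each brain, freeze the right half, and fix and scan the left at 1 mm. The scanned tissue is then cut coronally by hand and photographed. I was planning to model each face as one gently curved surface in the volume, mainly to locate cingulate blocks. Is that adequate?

Photographs like these show tissue that has been handled, bent slightly and cut since its scan, so each face generally corresponds to a curved sheet in MRI. When a whole brain is sliced, the fissure can also change width and the hemispheres apparently slide past each other. That creates an abrupt depth difference, which calls for two masked registrations and a blend.

You scan and slice a single hemisphere. There is no second side to move relative to it, so your one-surface plan is appropriate, including for the cingulate.

1. Mask the specimen in the volume, and bring the photograph down to 1 mm in grayscale.
2. Compute MIND descriptors, which record how similar each pixel is to its eight neighbors, for the photograph and resampled MRI. Use their summed Euclidean distance as the objective for a bounded optimizer that needs no gradients.
3. Try rigid placements spanning about 20 mm in depth and 30° around each axis. Polish the strongest candidates from low to high resolution.
4. Follow with a 3D affine fit.
5. Spread about 32 control points evenly over the face and fit in-plane offsets, interpolating with Gaussian radial basis functions.
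6. Refit those offsets together with depth offsets. Leave room for about 7 mm, since hand-cut faces can depart well from a plane, and in-plane stretching cannot fetch anatomy from another level.

After each fitting stage, draw the photographed gray-white border over the MRI. A different folding pattern suggests that the depth is off. Look at the Jacobian as well, where local expansion or contraction of around a tenth is reasonable. Attractive overlays do not establish accuracy, so measure some landmarks that played no part in the fit.

When the cingulate sections arrive, adjust them directly against MRI within about 2 mm of depth, because they come from below the face. Keep that adjustment linear, as featureless tissue encourages excessive warping.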